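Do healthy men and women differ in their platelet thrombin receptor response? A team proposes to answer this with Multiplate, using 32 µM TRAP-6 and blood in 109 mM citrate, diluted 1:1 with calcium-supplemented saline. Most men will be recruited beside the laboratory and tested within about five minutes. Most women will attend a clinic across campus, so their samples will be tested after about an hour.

TRAP aggregation in citrated blood depends jointly on sample age and diluent. Relative to plain saline, 3 mM CaCl₂ subtracts about 20 units at five minutes and adds about 20 from 30 minutes. Saline readings stay level, so calcium readings climb roughly 40 units. The observed female-minus-male difference therefore equals the true difference plus up to about 40 units from timing. Early testing would suit hirudin, or plain saline with its own range, but the clinic samples cannot arrive early. Hold everyone's tubes for an hour, use calcium, and then compare the sexes.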